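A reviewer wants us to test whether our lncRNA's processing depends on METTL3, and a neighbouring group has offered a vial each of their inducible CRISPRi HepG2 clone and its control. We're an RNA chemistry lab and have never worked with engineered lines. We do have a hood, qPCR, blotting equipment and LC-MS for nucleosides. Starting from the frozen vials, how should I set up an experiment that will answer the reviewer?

Compare processing with and without induction in both lines, since clones can differ regardless of METTL3.

1. Get the donors' parental HepG2 and their medium, selection and induction conditions, and confirm the guides are METTL3 and non-targeting.
2. Thaw quickly, grow in tetracycline-free serum, test for mycoplasma and freeze backups.
3. Induce three independent cultures per line, typically with 1 µg/mL doxycycline for five to seven days, refreshed every two days.
4. Confirm METTL3 loss by blot and reduced m6A/A by LC-MS, using twice poly(A)-selected RNA because rRNA m6A is METTL3-independent. Include parental cells here and in the qPCR, since a control or uninduced clone already low in METTL3 could hide an effect.
5. Measure precursor and mature lncRNA by qPCR on DNase-treated, random-primed RNA, including no-RT controls.

A ratio shift specific to induced METTL3 cells supports dependence, while no shift is informative only if METTL3 and m6A fell from near parental levels. The inhibitor STM2457 in parental cells provides confirmation, or a fallback for weak knockdown.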